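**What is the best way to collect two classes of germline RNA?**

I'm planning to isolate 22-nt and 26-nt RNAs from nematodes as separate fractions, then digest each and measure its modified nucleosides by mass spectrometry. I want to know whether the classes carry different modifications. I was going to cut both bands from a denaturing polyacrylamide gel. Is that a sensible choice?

Yes, it is. A gel can be unnecessary when short fragments differ by about 20 nt and some carryover is acceptable, because SPRI beads with adjusted isopropanol can separate those. Your RNAs differ by only four nucleotides, and mixing the fractions would blur the comparison, so you need the resolution of PAGE.

Run a 15% urea gel with 22-nt and 26-nt RNA markers until they are well apart. Cut narrow bands with separate clean blades, then elute and precipitate each fraction. Go ahead with the gel as planned.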